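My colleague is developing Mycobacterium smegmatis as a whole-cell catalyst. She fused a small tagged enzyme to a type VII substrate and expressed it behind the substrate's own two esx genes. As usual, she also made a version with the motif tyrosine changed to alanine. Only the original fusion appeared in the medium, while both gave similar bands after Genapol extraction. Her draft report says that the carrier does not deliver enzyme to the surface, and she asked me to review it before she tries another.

The carrier should not be dropped on this evidence. The report assumes that a protein missing from the medium cannot have reached the surface. A motif mutation can block release without reducing detergent extractability, so both bands may represent exported fusion.

She should remove the two esx genes from the original plasmid and keep the promoter, the fusion's ribosome-binding site and the entire tagged fusion with its normal motif. This can abolish both signals without abolishing production. She should then compare whole cells, medium, extract and extracted pellet with those of the parent, probing also for a lysis marker and a native surface protein.

The control passes if the fusion is readily detected in cells and absent from medium and extract, with the surface marker still extracted. A lingering band could reflect chromosomal esx copies, pair-independent export or nonspecific extraction, and calls for a mutant of the secretion system.

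The deletion has limited support and needs this validation for her fusion. Any claim of display also needs independent evidence, such as staining of intact cells.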